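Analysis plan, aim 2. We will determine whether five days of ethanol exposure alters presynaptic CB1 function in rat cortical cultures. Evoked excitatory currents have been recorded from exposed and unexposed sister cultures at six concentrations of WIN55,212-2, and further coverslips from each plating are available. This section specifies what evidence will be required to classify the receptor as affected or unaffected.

Matching WIN curves will not qualify as "unaffected." This efficacious agonist can retain its EC50 and maximum despite severe impairment, probably because it needs few receptors. We will therefore also test 2-AG (about 0.1–10 µM) and the partial agonist THC (0.01–1 µM), stimulating at 0.1 Hz. Inhibition, defined as 100 × (1 − drug amplitude/baseline amplitude), will be fitted logistically to compare EC50s and maxima. Weaker responses to both will count as impairment regardless of WIN. Because reports of this dissociation are mixed, we will check it by comparing all three agonists within platings.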